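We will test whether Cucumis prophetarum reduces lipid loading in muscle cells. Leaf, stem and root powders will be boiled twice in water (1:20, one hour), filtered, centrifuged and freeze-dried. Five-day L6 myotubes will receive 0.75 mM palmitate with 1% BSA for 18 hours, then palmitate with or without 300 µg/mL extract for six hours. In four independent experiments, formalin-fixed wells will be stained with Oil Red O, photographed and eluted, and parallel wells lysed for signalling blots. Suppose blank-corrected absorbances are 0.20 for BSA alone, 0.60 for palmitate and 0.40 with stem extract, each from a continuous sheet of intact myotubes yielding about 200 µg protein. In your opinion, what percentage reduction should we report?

Over the first 18 hours, the myotubes meet palmitate at about five molecules per albumin, take it up and store part as neutral lipid in droplets. For the next six hours palmitate remains present, with or without extract, so neither group gets a washout during which its stores would simply run down. Formalin then stops metabolism, and Oil Red O reports the neutral lipid remaining in the well.

The main concern is whether the cells survive that history. This palmitate load is stressful, and a crude cucurbit extract at 300 µg/mL could add toxicity, causing cells to detach and take their lipid with them. To lower absorbance from 0.60 to 0.40 that way, however, roughly a third of the stained material would have to disappear. Continuous sheets of intact myotubes and about 200 µg protein in every condition exclude loss on that scale. Subtler stress remains possible and could matter for interpreting the blots, but the staining still comes from comparable amounts of cells.

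Extract colour is another possibility, but water-soluble material should mostly leave during fixation and washing, and retained pigment would tend to raise absorbance. It is an unlikely explanation for the fall.

The calculation therefore stands, and normalising to protein leaves it unchanged: the values are 1.0, 3.0 and 2.0 absorbance units per milligram. Palmitate adds 0.40 above the BSA baseline, and stem extract lowers the signal by 0.20. The result to report is a 50% reduction in palmitate-induced lipid accumulation, calculated as (0.60 − 0.40)/(0.60 − 0.20). The same sentence should state that this corresponds to 33% less total Oil Red O staining than with palmitate alone, so that the denominator is clear.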